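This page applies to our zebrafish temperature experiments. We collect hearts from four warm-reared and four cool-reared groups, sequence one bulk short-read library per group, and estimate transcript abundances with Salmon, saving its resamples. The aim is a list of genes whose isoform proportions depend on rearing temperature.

1. Divide each transcript's counts by its overdispersion from `catchSalmon`, because ambiguous reads add variance. This helps edgeR, limma and DEXSeq, but scarcely improves DRIMSeq.
2. Filter, normalize, fit `glmQLFit` and test with `diffSplice` (edgeR 4.6 or newer). At four replicates, it limits false discoveries and detects much that satuRn misses.
3. Reserve undivided estimates for any satuRn run, since dividing degrades its ranking. An empty list says little at this size.
4. Confirm that t-test P-values are evenly spread except for a spike near zero, as findings vary between labs.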